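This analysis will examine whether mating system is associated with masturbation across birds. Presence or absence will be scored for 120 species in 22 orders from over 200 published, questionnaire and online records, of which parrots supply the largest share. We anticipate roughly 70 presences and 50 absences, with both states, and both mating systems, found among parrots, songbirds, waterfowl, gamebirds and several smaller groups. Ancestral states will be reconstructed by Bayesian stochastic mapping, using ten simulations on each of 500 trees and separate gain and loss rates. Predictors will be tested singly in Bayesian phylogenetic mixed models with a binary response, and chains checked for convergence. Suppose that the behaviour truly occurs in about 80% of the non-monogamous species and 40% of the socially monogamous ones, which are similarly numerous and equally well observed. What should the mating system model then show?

The model should show a positive association between non-monogamy and masturbation. With about 60 species in each category, we expect roughly 48 presences among non-monogamous species and 24 among monogamous ones. That is an odds ratio of about six, or a log odds difference of about 1.8, although the fitted coefficient will depend on the link function and the phylogenetic variance.

This expectation could fail if one outcome were very rare, or if the behaviour and mating system were confined to the same few clades. The model would then have few independent contrasts and could not separate mating system from ancestry. Neither condition applies here. A split of about 70 to 50 is well balanced, and even the smallest cell should hold about twelve species. Parrots supply the most records, but each species is scored once, and both outcomes and both mating systems recur across distantly related groups. Ignoring phylogeny, the standard error of the log odds difference is roughly 0.4. Even if relatedness halved the effective sample size, it would rise only to about 0.6, leaving the effect around three standard errors from zero.

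The straightforward expectation therefore stands. We should find a higher probability of masturbation in non-monogamous species, with a 95% credible interval that very likely excludes zero, and will report this as an association with mating system after accounting for shared ancestry.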